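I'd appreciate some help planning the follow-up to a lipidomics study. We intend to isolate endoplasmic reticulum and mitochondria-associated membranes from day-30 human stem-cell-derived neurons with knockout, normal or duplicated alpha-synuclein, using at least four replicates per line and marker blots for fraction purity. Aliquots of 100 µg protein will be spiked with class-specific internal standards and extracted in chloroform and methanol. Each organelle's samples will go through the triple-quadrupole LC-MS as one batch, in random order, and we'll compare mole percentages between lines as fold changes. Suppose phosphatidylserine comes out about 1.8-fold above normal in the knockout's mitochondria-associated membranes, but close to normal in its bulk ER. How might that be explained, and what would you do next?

Phosphatidylserine (PS) is made by the synthases PSS1 and PSS2, which are concentrated in mitochondria-associated membranes (MAM). Much of it then passes to mitochondria, where it is decarboxylated to phosphatidylethanolamine (PE). Faster synthesis or slower export could therefore raise PS at these contacts while barely changing the much larger bulk ER pool.

Could instrument drift produce that pattern? It would have to affect knockout samples selectively and shift PS relative to its own internal standard by about 80%. Random run order and class-specific standards make that very unlikely. Each fold change is also calculated within one batch, so an offset between the ER and MAM batches cancels. I would accept the difference as real.

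Alpha-synuclein binds acidic phospholipids and can associate with MAM, so it could plausibly influence either synthesis or transfer. Your duplication line will help here, since lower PS would suggest a dose-dependent effect. To distinguish the mechanisms, run a pulse-chase with isotope-labelled serine and follow the label into PS and then PE. Faster initial PS labelling would point to increased synthesis, whereas normal labelling with delayed conversion would point to impaired transfer or decarboxylation. Synthase and decarboxylase assays, with electron microscopy of the contacts, would narrow this further.

The likeliest explanation is that losing alpha-synuclein shifts the local balance between PS synthesis and export. I would do the serine tracing next, including a knockout with alpha-synuclein restored to test for rescue.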